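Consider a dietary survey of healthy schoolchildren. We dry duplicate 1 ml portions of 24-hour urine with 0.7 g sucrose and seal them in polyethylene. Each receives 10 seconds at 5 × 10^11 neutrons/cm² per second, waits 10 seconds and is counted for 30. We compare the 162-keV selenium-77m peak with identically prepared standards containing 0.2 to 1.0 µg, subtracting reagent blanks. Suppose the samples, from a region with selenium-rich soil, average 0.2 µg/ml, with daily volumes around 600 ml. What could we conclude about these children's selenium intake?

I first want to know whether the 162-keV peak really belongs to selenium. Each portion contains about 0.2 µg, so an interferent would need to mimic several hundredths of a microgram to matter. Indium activates very strongly, but the ten-second wait is about 4.6 of its half-lives, leaving 4%, while about two thirds of the selenium-77m survives. Healthy children's urine should also contain at most nanograms of indium per litre, against 200 µg of selenium here. Hafnium decays at almost the same rate as selenium, so waiting won't remove it, but it is poorly absorbed and similarly scarce. It would also reveal itself through a much stronger line at 214 keV. I can dismiss both.

Next I consider the rest of the urine. Activated sodium and chlorine raise the background beneath the peak, and the average sample sits at the lowest standard. That makes individual low results less precise, but with ordinary background and dead-time correction it shouldn't shift the mean much. Drying could also lose some urinary selenium that an inorganic standard retains, so I'd keep it gentle. Any such loss would mean that an already high result was an underestimate.

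Then I convert concentration to intake. Multiplying 0.2 µg/ml by 600 ml gives 120 µg excreted daily. On a steady diet, urine carries roughly 50 to 70% of intake, depending on chemical form and retention, so I shouldn't equate the two. That range implies about 170 to 240 µg a day, and missed voids would again make it an underestimate.

I'd conclude that these children have a high average selenium intake, roughly 200 µg a day, consistent with the local soil and several times the recommended 30 to 40 µg. That is above the US upper level of 150 µg for ages four to eight and below the 280 µg for ages nine to thirteen, so I'd report it by age. It doesn't demonstrate toxicity, and a single collection won't establish any one child's usual intake.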